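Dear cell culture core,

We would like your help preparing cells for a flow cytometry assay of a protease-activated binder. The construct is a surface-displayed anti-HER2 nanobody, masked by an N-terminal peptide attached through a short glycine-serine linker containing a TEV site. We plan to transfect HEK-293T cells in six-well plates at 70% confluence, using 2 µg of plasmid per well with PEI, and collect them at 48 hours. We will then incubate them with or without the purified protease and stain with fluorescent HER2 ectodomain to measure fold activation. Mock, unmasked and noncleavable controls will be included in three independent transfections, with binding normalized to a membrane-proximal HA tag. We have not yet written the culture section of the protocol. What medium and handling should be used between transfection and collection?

The mask has to stay attached for two days while exposed to the medium, so my first concern is serum, which brings proteases along with its growth factors. Early cleavage would raise untreated binding and shrink your fold activation. However, a short glycine-serine linker with a TEV site offers little to the common serum proteases, which mostly cut after basic residues, and serum is rich in their inhibitors. I can't exclude clipping within the mask without its sequence, but I see little reason to withdraw serum. Doing so after PEI would risk poorer survival and expression.

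The cells themselves carry some HER2, which could occupy exposed nanobody and compete with your stain. I expect a modest effect, because their level is low compared with a strongly expressed construct. Your unmasked control will show whether there is a usable staining signal, and changing the medium would not remove that receptor anyway.

Collection worries me more. Trypsin would lift the cells, but it could also cut accessible lysines and arginines in the mask, nanobody or stalk. That could either expose the binder before TEV is added or remove it altogether. Because HA lies next to the membrane, it could remain on a stump that no longer binds HER2, and normalization would count that as intact construct. The noncleavable control would be vulnerable too, since it only lacks a working TEV site. TrypLE and Accutase are also proteases, so they don't remove the risk. Fortunately, 293T cells attach loosely enough that no enzyme is needed.

PEI stresses cells as well as delivering DNA, and a well transfected at 70% will be crowded by 48 hours. Dying cells can bind fluorescent protein nonspecifically, but a routine feed and gentle handling should keep their numbers manageable.

I am fairly confident that ordinary culture will serve you well. Use high glucose DMEM with glutamine and 10% fetal bovine serum at 37°C in 5% CO2, replacing it gently with warm complete medium the morning after transfection. At 48 hours, rinse with PBS, lift the cells with about 2 mM EDTA in calcium and magnesium free PBS, and wash them into assay buffer before dividing each well between the two treatments. The one precaution I would write in explicitly is that no dissociation enzyme should be used.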